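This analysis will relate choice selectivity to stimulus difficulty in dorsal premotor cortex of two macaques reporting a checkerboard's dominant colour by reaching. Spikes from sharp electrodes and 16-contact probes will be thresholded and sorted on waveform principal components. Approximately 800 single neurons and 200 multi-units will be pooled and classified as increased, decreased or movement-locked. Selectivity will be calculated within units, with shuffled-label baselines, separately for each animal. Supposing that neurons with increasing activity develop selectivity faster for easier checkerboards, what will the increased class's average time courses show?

Choice selectivity is the difference in a unit's firing between left and right reaches, judged against the difference obtained with shuffled labels. Because it is calculated within each unit before averaging, neurons preferring opposite directions do not cancel, and the same units contribute at every difficulty.

A multi-unit blends a few nearby neurons, which could weaken its selectivity if their preferences oppose, or place it in a class that fits only some of them. For this to overturn the result, the blended recordings would have to carry a strong opposite dependence on difficulty. They make up only about a fifth of the sample, and summing spikes provides no reason for such a reversal, since each blend is the same for easy and hard checkerboards. They might slightly change the amplitude of the average, but the ordering should hold, and they can stay in the pool.

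Aligned to checkerboard onset, the increased class's average curves will therefore start near the shuffled baseline and fan out after the initial response delay. Selectivity will rise most steeply for the easiest checkerboards and progressively more slowly for harder ones, so easy trials will reach any given level sooner. A steeper rise need not mean an earlier onset. This ordering, seen in each animal, will be read as a choice signal whose rate of build-up depends on the strength of the colour evidence.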